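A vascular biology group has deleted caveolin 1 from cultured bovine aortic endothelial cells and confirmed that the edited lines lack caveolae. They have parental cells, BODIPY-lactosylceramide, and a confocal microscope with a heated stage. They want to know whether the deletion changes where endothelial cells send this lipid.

Start from what builds the image. Lipid in a compartment equals delivery minus removal, summed over time. Caveolae bud slowly, so other routes probably supply most early signal, and removing caveolae barely changes a 15-minute picture. A minor route can still matter when excess lipid keeps arriving. A cold pulse supplies one fixed dose, however long you chase it.

The test therefore needs continuous supply. Keep 5 µM albumin-complexed probe on the cells for 3 hours at 37 °C, wash, and chase for 1 hour, adding 20 nM LysoTracker Deep Red near the end. Image live and calculate, after background subtraction:

Lysosomal fraction = BODIPY intensity within the LysoTracker mask / whole-cell BODIPY intensity.

Missorting predicts a higher fraction in knockouts. Cold-binding and 15-minute samples should match between genotypes, which argues against unequal labeling or early trafficking as the cause.

This reasoning rests on largely qualitative evidence from mouse fibroblasts, and laboratories disagree. Check it in several endothelial clones, varying concentration and loading time separately to find any divergence.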